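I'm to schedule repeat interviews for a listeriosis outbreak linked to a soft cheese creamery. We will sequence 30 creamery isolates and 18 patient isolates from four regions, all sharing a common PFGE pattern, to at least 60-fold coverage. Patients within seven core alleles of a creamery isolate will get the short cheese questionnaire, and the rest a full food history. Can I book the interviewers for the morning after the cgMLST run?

Thin sequence data would be the obvious reason for delay, but 60-fold coverage is ample for calling alleles.

What bothers me more is that closeness will decide origin, in a population where close relatives may have other origins. The distance between two samples includes whatever each has picked up on its own. A true member that has changed a lot can therefore be farther from its fellows than an outsider that has hardly changed, and then no threshold divides them properly.

A common pattern may mean that this lineage lives in other factories too. A patient infected by one of those could fall within seven alleles, even while some creamery isolates are farther than that from each other. We would overcount the outbreak, ask that person only about cheese, and lose our lead to a second food. A UPGMA dendrogram wouldn't protect us, since it assumes equal rates of change and can attach the outsider first.

So I need to assign patients by clade before choosing questionnaires. I'll add known unrelated isolates with this pattern, plus an outgroup of the same sequence type with another pattern. I'll combine assembly-based and assembly-free calls into summary calls, ignore missing loci pairwise, and root a neighbor-joining tree on the outgroup. Patients inside the clade of creamery isolates and linked cases count provisionally, and the unrelated isolates should fall outside it. However small the distances, I'll confirm with whole-genome MLST and weigh the exposure evidence. The short interviews go in the calendar after that, and anyone called sooner gets the full food history.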